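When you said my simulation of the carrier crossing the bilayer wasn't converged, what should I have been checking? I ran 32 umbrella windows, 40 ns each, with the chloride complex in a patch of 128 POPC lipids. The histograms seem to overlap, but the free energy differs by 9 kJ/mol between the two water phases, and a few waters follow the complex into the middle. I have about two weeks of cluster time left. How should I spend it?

You needed to check that the profile stops changing with time and that the two water phases agree. For a symmetric bilayer they must have the same free energy, so the 9 kJ/mol gap is error. Histogram overlap shows that neighbouring windows connect, but says little about slow motions such as carrier rotation, hydration and lipid deformation. I'd spend most of your time on those in the central and headgroup windows.

Use the first day on existing data. Recalculate the profile in 10 ns blocks, discard the drifting portion, and compare the two halves before symmetrising. For each window, plot the waters around chloride, carrier orientation and the distance between carrier and chloride. Also confirm that both ends reach bulk water. A few accompanying waters may be real, as chloride often stays partly hydrated. The warning sign is different hydration at equivalent depths, especially a water trail leading back to the entry side, which suggests memory of the initial pull.

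Then spend about nine days on the 10 to 12 worst windows. Extend them towards 150 to 200 ns and run an independent set started from the opposite direction, including both wet and dry starting structures at the centre. That costs roughly 3 to 4 µs, so check it against your daily throughput. If you can't afford it, favour independent starts over length. Replica exchange between windows helps if you already have it working, but I wouldn't start a larger patch or a second biased coordinate now.

Keep the last few days for gaps and analysis. Aim for the water phases to agree within about 2 kJ/mol, with a barrier that is stable across later blocks and both sets. Estimate errors from the independent runs, since bootstrapping one trajectory misses unsampled states. If wet and dry starts never agree, report both barriers and identify hydration as unresolved. Symmetrising would only hide that uncertainty.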